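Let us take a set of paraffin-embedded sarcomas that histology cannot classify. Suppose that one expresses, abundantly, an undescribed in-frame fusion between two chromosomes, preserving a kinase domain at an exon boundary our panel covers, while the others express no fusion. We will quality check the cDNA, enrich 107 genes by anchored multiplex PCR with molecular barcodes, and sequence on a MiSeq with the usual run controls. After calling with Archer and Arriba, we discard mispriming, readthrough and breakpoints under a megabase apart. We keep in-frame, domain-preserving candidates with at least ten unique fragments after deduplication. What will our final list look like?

The fusion begins as abundant RNA, which fixation and storage break into short, partly damaged pieces. Many are lost during extraction and reverse transcription, but only ten distinct molecules need to span the junction. A sample passing cDNA quality control should supply far more, roughly hundreds. Anchored PCR then needs a gene-specific primer on just one side, with the ligated adapter providing the other, so an unknown partner is captured at a covered exon boundary.

Along the way, template switching, stray ligation or misalignment can create chimeras. These are mostly scattered junctions supported by one or two molecules, and barcodes collapse their PCR copies. To reach the list, an artefact would have to recur at the same junction in ten distinct fragments, retain frame and domain, and escape the mispriming filter. Sequence homology can produce recurrent false calls, but the callers screen for it, and such calls tend to appear across unrelated samples. A surviving chimera is therefore unlikely.

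During sequencing, a few true fusion reads could be assigned to another sample. With dual indexing on a MiSeq, this should generally fall below ten fragments, and any spillover would be recognisable as the identical junction at a tiny fraction of the source's support. At the final filtering step, the real fusion has nowhere to be lost. It joins different chromosomes, so neither the readthrough nor the distance rule applies, and it meets the frame and domain requirements. Neither caller requires a fusion to have been described before.

The final list should contain one candidate, the new interchromosomal kinase fusion, in the one tumour that expresses it, with support well above threshold and probably from both callers. The other sarcomas should have no entries. Junction-specific RT-PCR or FISH would be the usual confirmation before reporting it.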